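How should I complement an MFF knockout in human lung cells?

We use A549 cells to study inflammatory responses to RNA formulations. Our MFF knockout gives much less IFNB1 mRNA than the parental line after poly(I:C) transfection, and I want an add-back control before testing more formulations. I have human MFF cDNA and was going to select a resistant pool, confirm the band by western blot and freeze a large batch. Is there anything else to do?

Best answer: Do a transient rescue before investing in that pool. Stably expressed wild-type MFF can accumulate excess phosphorylation at an AMPK site. That form promotes mitochondrial fission, while MAVS signaling needs the unphosphorylated form. Your pool could have a strong band and divided mitochondria yet respond like the knockout.

1. Put full-length MFF with an N-terminal FLAG tag into pcDNA3.1. Align your isoform to find the AMPK site called serine 146 in the mouse fibroblast work, since splicing shifts the numbering.
2. Lipofect the knockout, starting with 1.25 µg per well of a six-well plate, and add no selection drug. Give parental and knockout controls the same mass of empty vector. Keep unstimulated wells for each, because DNA alone can induce interferon.
3. Allow about 24 hours for expression, adjusting this with a pilot blot for total and phosphorylated MFF. Keep the cultures fed, as energy stress activates AMPK.
4. Transfect low-molecular-weight poly(I:C) at 1 µg/mL and collect RNA about eight hours later. If you wait longer, the parental response may fall toward the knockout's.
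5. Divide the phospho-MFF signal by total MFF and compare with parental cells. This is the essential validation. Treat spare wells for two hours with 2 mM AICAR or 20 µM compound C for high and low references, and look for slower migration of the phosphorylated protein.
6. Confirm that IFNB1 rises above the empty-vector knockout and that mitochondrial MAVS staining becomes punctate.

For a freezer stock, make the S146A equivalent, with wild-type, S146D and vector pools beside it. The alanine mutant should support signaling, but it will largely lack normal AMPK regulation.

The evidence is limited to plasmid-transfected mouse fibroblasts, so use the phosphorylation ratio to check whether A549 cells behave similarly.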